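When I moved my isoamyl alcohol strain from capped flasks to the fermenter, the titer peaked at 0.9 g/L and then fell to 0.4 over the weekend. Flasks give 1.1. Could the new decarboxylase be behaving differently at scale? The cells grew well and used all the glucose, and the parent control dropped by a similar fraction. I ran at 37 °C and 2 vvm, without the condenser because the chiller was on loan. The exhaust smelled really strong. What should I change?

Get the condenser back and turn the air down, because you almost certainly stripped the product into the exhaust. Isoamyl alcohol escapes readily at 37 °C and 2 vvm, whereas capped flasks retain it. The smell fits, and the matching drop in the parent argues against the decarboxylase.

Next time, use 0.3 to 0.5 vvm and hold dissolved oxygen around 20% with stirring. Run the condenser at about 4 °C, or pump ice water through it if the chiller is still away. Dropping to 30 °C after induction will also help. Harvest as soon as the glucose is gone, since aerating a finished culture just removes product.

A condenser won't catch everything, so send the exhaust through two water-filled wash bottles in series on ice, with an empty bottle upstream against suck-back. Assay them and add that amount to the broth total. Your 0.9 g/L peak was reached despite ongoing losses, so the strain may already match the flasks.

To confirm, sparge cell-free medium containing 1 g/L isoamyl alcohol under the old conditions and sample over 24 hours. The decay rate also lets you estimate what the last run really made. If losses remain high with the new settings, add a 10 to 20% oleyl alcohol overlay and measure both phases.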